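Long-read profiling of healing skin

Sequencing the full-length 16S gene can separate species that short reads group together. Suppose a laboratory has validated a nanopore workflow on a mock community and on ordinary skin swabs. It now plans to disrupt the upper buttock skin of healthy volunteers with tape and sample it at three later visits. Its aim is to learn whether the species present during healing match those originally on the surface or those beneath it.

Longer reads cannot compensate for missing template. At this site, bacterial DNA falls below qPCR detection after roughly 15 strips, so a library made from the new wound will probably fail or describe reagent contaminants. Ordinary skin species would then appear to be newcomers. About 10 strips usually leave enough bacteria to represent the deeper community.

Not every laboratory sees the same pattern, and long amplicons need intact DNA. Begin by testing 0, 5, 10 and 15 strips with qPCR, then confirm that the deepest level dependably above blanks also produces a library.

Unless that test suggests otherwise, collect day 0 references from three distinct patches on one buttock, at 0, 5 and 10 strips. Reserve 15 strips for three wounds on the other side, one per visit. Swab every patch only once, since swabbing may deplete bacteria or mix layers. Carry air-exposed swabs through the workflow, and verify that any extra amplification preserves composition. Finally, plot each volunteer's weighted UniFrac distances from both their surface and their deep reference.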